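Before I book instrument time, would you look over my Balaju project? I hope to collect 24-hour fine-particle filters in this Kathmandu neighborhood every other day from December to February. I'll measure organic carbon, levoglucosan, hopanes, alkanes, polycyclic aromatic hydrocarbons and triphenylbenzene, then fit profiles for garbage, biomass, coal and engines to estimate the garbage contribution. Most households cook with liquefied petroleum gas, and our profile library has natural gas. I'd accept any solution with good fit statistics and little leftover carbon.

Add gas before you accept anything. In chemical mass balance fits of Kathmandu Valley winter air, gas receives only a percent or two of organic carbon, yet omitting it raises the garbage estimate by about half. Triphenylbenzene does not prevent this. Coal also rises, leftover carbon shrinks and the fit statistics barely change, so your acceptance rule would miss the shift.

Use your natural gas profile in the base run, noting that it is an unverified stand-in for liquefied petroleum gas. Then fit the same filters without it, keeping the markers, uncertainties and other profiles fixed. Compare every source's contribution between runs. The lower garbage value has not been shown to be the more accurate one.

Next, restore gas and swap the garbage and biomass profiles one at a time. In the valley, a more smoldering garbage profile raises the garbage estimate about as much as omitting gas, and biomass profiles can change the biomass estimate severalfold.

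Report that range, and give both the with-gas and without-gas results wherever their difference exceeds model uncertainty.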